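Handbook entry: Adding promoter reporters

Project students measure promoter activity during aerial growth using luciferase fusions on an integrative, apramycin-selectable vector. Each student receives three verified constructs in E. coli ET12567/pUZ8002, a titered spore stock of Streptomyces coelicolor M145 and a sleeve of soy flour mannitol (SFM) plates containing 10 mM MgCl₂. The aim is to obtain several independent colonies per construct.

The recipient is M145, whose conjugation on SFM is well established. Parallel trials of casein starch agar and other donors matter for untested isolates, where SFM may yield nothing. Here, follow the routine.

1. Use the supplied nonmethylating donor, because M145 restricts methylated DNA.
2. Heat spores at 50 °C for ten minutes to encourage germination.
3. Plate with washed donors on SFM for 14–20 hours at 30 °C to allow transfer.
4. Overlay with nalidixic acid to suppress donors and apramycin to select recipients.
5. Restreak and check by PCR, because resistance alone doesn't prove integration.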